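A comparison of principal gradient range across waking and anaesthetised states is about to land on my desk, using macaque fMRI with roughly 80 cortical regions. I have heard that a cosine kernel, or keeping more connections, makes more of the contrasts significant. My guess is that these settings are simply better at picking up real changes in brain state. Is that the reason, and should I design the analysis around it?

My guess is probably right, but I can be surer of the pattern than of its cause. In this kind of data, the defaults find narrowing with ketamine and deep propofol. Keeping 50% or 90% of connections brings in light propofol and deep sevoflurane. Cosine brings in those two and light sevoflurane as well. That alone is reason to plan for several settings.

Thalamic stimulation favours my explanation. Cosine registers widening with both weak and strong central thalamic stimulation, while the defaults are inconclusive for the stronger, more arousing kind. Neither kernel registers a significant rise at a non-arousing site. Still, the underlying effects might be much the same, with noise deciding which borderline tests pass. Cosine range might also partly reflect motion or physiology pushing a sparse graph towards falling apart. Counting significant contrasts cannot separate these possibilities.

So what do I need to do? First, I will record the defaults as my primary analysis: normalized angle, 10% density and alpha 0.5. Next I will add cosine at 10% and normalized angle at 50% and 90%. I can leave alpha where it is, as taking it down to 0.1 or up to 0.9 alters no conclusions here.

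For every scan and setting, I will subtract the gradient's minimum from its maximum. Then I will divide each state difference by the scan-to-scan standard deviation, working within animals wherever I have repeats. I will look at motion and graph connectedness, and see how those standardized effects compare in the quiet, well-connected scans.

If one alternative is consistently ahead there, with effects pointing the same way, I will prespecify it for our next dataset. If none is, I will make no sensitivity claim and say that any conflicting contrasts depend on the pipeline. For this dataset, I am keeping my recorded primary analysis and reporting all four.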